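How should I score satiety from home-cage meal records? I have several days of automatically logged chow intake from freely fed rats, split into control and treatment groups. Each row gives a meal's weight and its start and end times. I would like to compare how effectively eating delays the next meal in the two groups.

Regress each intermeal interval on estimated gut fullness. Dividing by meal size ignores leftovers from earlier meals and mixes baseline waiting with food-dependent delay.

Starting from zero after a long pause, update fullness at each meal's end using square-root emptying: x = max(0, √x_previous − k × gap/2)² + grams. Here, gap is the pause before that meal. Share one k across groups, tuned on held-out control intervals.

Fit `interval ~ x * group + (1 | animal)` for each lighting phase. The intercept is baseline waiting and the slope is extra delay per gram. Compare slopes and predicted intervals at matched fullness.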